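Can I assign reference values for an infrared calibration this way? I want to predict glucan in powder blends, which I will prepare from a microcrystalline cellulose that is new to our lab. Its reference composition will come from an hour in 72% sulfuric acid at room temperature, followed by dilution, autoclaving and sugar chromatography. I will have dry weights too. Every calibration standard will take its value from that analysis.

An unchecked reference could bias every prediction: this treatment leaves at least one batch of microcrystalline cellulose partly undissolved, understating glucan. Before normalising, look for a pellet and compare 0.90 × hexoses plus 0.88 × pentoses with dry mass, running Avicel alongside.

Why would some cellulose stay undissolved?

The cause isn't established. Dense packing or poorly wetted agglomerates are possibilities.

Keep your method if there's no pellet and recovery matches Avicel's. Otherwise, try ball-milling plus four hours' room-temperature swelling. Calibrate with those values if glucose rises without other sugars falling, and disclose any shortfall.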